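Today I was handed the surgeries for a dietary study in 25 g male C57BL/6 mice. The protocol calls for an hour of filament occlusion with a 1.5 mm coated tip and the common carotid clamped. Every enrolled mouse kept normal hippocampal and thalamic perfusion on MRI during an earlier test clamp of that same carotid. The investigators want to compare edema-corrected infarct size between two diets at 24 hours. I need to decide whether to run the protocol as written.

The perfusion scans under a test clamp are what catch my eye. They show that each of these mice can supply its posterior territory without that carotid.

Ordinarily I would worry about this strain. Around half have a posterior cerebral artery cut off from the basilar, and clamping can extend their stroke into the hippocampus and thalamus, making it about twice the size. With unscreened animals I would spare the carotid and temporarily ligate the pterygopalatine artery. Here that dependence has been ruled out mouse by mouse, and the tip is already short enough to stay clear of the posterior artery's origin.

I will follow the protocol. I will clamp, advance the filament until Doppler flow collapses, wait the hour, then withdraw and unclamp. Blind to diet, I will subtract surviving ipsilateral volume from contralateral hemisphere volume, divide by the contralateral volume, and multiply by 100.

Reports conflict on how much carotid handling matters, so I will still look through the caudal slices as I measure, to confirm the lesion boundaries.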